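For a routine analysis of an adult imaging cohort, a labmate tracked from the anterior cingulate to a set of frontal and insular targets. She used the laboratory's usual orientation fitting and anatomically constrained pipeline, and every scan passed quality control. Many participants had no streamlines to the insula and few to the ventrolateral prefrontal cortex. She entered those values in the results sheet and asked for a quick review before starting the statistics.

The key step is to divide each direction's amplitude by its across-participant standard deviation in the deep frontal crossing before tracking again. There, the cingulum, forceps minor and anterior thalamic radiation overwhelm the lateral fibers and steer streamlines away, so her zeros may be false negatives. Division gives weak but consistent orientations a better chance.

1. Inspect the existing run for streamlines passing laterally and turning back through the extreme capsule. Continue only if they are scarce and the intervening orientations are mostly anterior–posterior.
2. On a template, find the coronal slice at the anterior tip of the cingulate sulcus. Draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface, and build a square above it. Extend this equally forward and backward into a cube. Keep the white matter, avoiding poorly aligned areas such as the gray–white boundary.
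3. Align participants' voxels and orientations, and sample a few hundred common directions.
4. Compute SD(v,d) across participants for each voxel v and direction d.
5. Within the region in each native space, calculate F′(v,d) = F(v,d) / SD(v,d).
6. Consider flooring near-zero deviations and restoring each voxel's original summed amplitude so that cutoffs stay meaningful. Both safeguards are untested. For MRtrix, refit spherical harmonics.
7. Rerun with unchanged settings. Take densities from probabilistic tracking, but inspect routes deterministically, since probabilistic streamlines often end early in gray matter beside the narrow extreme capsule.
8. Verify a shift toward medial–lateral directions, agreement with macaque tracing, and stability across floors and cohort halves. Gains should be largest in the insula and ventrolateral cortex, possibly with some dorsolateral increase. Uniform gains suggest flattened distributions.

She should report corrected and uncorrected values together. The approach has support from only one young adult cohort, without human ground truth, and multi-tissue deconvolution or b-values above 2000 s/mm² may alter both the problem and the benefit.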